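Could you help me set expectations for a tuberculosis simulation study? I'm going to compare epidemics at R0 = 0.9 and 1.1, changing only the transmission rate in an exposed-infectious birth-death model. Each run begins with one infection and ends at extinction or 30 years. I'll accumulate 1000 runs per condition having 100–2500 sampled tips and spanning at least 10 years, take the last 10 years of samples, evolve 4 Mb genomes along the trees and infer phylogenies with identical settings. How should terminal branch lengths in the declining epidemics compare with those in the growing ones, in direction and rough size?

Expect terminal branches to be longer at R0 = 0.9, but only modestly. My rough estimate is a mean about 10% greater than at 1.1, with heavily overlapping distributions. At a typical tuberculosis clock rate, that would probably amount to a fraction of a SNP per tip.

A terminal branch runs back from a sample to its most recent split from another sampled lineage. With more transmission, a case is more likely to have a recently separated relative in the sample, which shortens that branch. However, your transmission rates differ by only about 22%, and latency, time to sampling and mutation rate are unchanged. Those shared settings determine much of the branch length, so a severalfold difference would be surprising.

The 100-tip minimum does select unusual runs. Most introductions at 0.9 die out quickly, and those you keep will have had a lucky stretch of transmission, behaving more like stable or temporarily growing epidemics. Could that erase or reverse the difference? It would have to make the retained 0.9 runs transmit as fast as the retained 1.1 runs during the sampling window. That would be plausible if you forced both into a narrow size range, but 100–2500 tips leaves plenty of room. The 0.9 runs should bunch near the lower limit, while the 1.1 runs, which are also selected for early luck, will more often keep growing. The filter therefore narrows the gap while preserving its direction, and my estimate allows for that.

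Individual trees will often rank the other way, but 1000 runs per condition should resolve the average shift. Compare the mean terminal branch length per run, since many branches will carry zero or one SNP and medians may tie. You should also see slightly less clustering at 0.9 for a fixed SNP threshold.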